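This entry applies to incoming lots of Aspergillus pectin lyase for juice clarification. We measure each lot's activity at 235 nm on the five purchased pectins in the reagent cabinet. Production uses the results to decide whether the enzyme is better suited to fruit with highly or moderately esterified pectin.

1. Measure each pectin's number-average molecular weight by size-exclusion chromatography, because chain length can outweigh esterification in predicting activity.
2. Verify esterification as moles of saponified methanol per mole of galacturonic acid, because labels can be wrong.
3. Compare only pectins with matching size profiles, ordering replacements as needed. Five are too few for statistical adjustment.
4. Assay these across 0.01–2 mg/mL and fit v = Vmax·S/(Km + S). Esterification often shifts Km more than Vmax, so rankings can disappear or invert with concentration.
5. Give production Km and Vmax/Km, or only the latter if saturation is not approached.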